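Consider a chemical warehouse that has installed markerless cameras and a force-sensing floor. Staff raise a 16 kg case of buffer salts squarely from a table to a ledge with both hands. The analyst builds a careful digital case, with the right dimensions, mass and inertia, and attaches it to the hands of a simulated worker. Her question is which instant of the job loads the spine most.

Her curves arise by inverse dynamics: the software takes the observed motion and works out what forces must have produced it. From the frame in which she attaches the case, the simulated worker supports all of it. But think about lifting something yourself. You take up the strain while the table gradually gives it up. A beautifully detailed case misses that sharing just as simple mass-times-acceleration does.

So cut the handling period into four. You can be fairly confident in the middle two pieces, although they may miss the true maximum. In the end pieces, expect peaks that lean high, by up to a quarter or so, and sit too close to pickup and placement.

Next, look at the vertical force the software invents at the pelvis to balance its equations. Does this residual ever exceed 5% of peak net external force? If so, distrust that moment, however good the average looks.

Not every laboratory finds the same pattern, so test yours. To identify her instant, she should measure handle loads with six-axis sensors and use them in place of the digital case.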